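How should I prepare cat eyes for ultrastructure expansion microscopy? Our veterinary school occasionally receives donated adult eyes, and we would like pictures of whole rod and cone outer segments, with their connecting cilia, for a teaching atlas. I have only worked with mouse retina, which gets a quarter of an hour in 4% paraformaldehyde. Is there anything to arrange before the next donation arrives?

Allow an extra day for fixation. Try 3 hours in 4% paraformaldehyde, then move the eyecup to 2% for 24 hours. With mouse timing, dog outer segments swell and break even though their cilia look fine. The longer treatment holds their shape better, with no evident loss of expansion or displacement of ciliary proteins. Applying this to cats is an extrapolation, so run both timings on matched tissue. Compare rhodopsin and cone arrestin staining with an unexpanded section, and verify that the gels still grow about fourfold.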